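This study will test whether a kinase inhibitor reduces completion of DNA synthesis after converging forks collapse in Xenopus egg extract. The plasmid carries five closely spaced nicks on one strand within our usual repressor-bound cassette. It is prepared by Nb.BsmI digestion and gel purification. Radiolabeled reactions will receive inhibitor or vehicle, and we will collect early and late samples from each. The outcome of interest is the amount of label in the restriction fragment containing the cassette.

Substrate assessment. Closely spaced nicks can give a false negative when they are made by Cas9 nickase, which probably remains on its targets and hinders repair. Our nicks come from an endonuclease that is removed before replication. We will therefore retain all five sites and make the ordinary comparison between inhibitor and vehicle.

Reactions. Tet repressor will be prebound for one hour and also supplied in the replication extract to limit religation. Each treatment will have a matched reaction without repressor as its no-collapse control. The full set will be repeated in independent extracts.

Analysis steps.

1. We will quantify linear (L) and circular (C) monomers in undigested early samples and estimate collapse as f = 2L/(L + C). Should the linear band be unreadable, we will substitute f = 2(1 − C/C₀), with C₀ defined as the control's maximum circular signal. Each treatment will get its own estimate, noting that rapid repair biases it downward.
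2. Samples taken at about two hours will be extracted with phenol–chloroform to retain the high-molecular-weight products that columns lose.
3. After digestion, we will express the cassette fragment relative to a control fragment and then to the matched no-collapse reaction. Slightly shorter cassette bands will be counted, since repair often removes whole repeats.
4. We will subtract the signal expected without repair, 1 − f/2, after adjusting for replication efficiency. With nearly complete collapse, this expectation is about half the control signal.
5. The remaining signal will be compared between inhibitor and vehicle, paired by extract, and reported as a mean difference with a confidence interval.

Interpretation. If vehicle reactions exceed baseline and the inhibitor reduces that excess, we will conclude that it impairs completion. Loss of linear DNA alone will not count as completed synthesis, and we will make no claim about repair accuracy.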